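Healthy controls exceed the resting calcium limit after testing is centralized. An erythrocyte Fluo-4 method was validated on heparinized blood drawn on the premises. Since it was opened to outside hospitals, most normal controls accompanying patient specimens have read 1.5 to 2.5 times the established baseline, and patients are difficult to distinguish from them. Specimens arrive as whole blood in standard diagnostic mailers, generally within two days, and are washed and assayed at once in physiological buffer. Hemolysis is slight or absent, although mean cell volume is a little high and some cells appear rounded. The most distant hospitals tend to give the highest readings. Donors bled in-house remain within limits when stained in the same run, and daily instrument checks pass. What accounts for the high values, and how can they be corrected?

The likeliest cause is metabolic depletion in unchilled heparinized blood. Heparin tubes supply no nutrients, so warm cells exhaust their glucose, lose ATP and probably cannot pump out the calcium leaking in. This fits the swelling, rounding and distance effect, while normal in-house donors clear the stain and instrument. Temperature extremes in the mailers may contribute.

- For future shipments, use fully filled CPDA-1 (citrate-phosphate-dextrose-adenine) tubes sent overnight at about 4°C, protected from freezing. Cold slows depletion, CPDA-1 supplies fuel, and its citrate barely alters the baseline in calcium-containing buffer. Unchilled EDTA is no substitute. Validate chilling separately for suspected stomatocytosis, since some variants leak in the cold.
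- Wash and load with glucose and calcium. Restoring calcium can cause a transient overshoot, so read at a fixed time after the signal settles.
- For specimens arriving now, wash and incubate for one to two hours at 37°C with 10 mM glucose before loading. If that is insufficient, try a rejuvenation solution containing inosine, pyruvate, phosphate and adenine.
- Require collection times and a control drawn and shipped with each patient, and withhold results when it fails.

Chilled CPDA-1 may not hold the baseline in every laboratory, so check before switching. Hold local blood in heparin and CPDA-1 for 0, 24, 48 and 72 hours at room temperature and 4°C, comparing each reading with that donor's fresh value. Measure plasma glucose, and assay with and without the recovery step. A rise that reverses on feeding supports depletion.

Revalidate the limit and maximum specimen age, including known patients because their cells may deteriorate faster and recovery could mask a real abnormality. Where controls still fail, use a same-day courier or draw the patient on site.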